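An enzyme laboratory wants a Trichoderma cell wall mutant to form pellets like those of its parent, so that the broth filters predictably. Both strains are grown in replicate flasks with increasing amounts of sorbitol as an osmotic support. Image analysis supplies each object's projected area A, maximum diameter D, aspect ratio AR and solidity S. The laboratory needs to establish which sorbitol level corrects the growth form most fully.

Scattered long hyphae enlarge a pellet's convex hull faster than its area, so patchy healing lowers S.

A roughly elliptical hull gives A ≈ SπD²/(4AR). Substituting into the morphology number, 2√A × S/(√π × D × AR), leaves (S/AR)^1.5. Size vanishes, and proportional declines in S and AR cancel. Larger, rounder, tufted pellets can thus score unchanged.

It follows that sorbitol levels should be ranked on separate gaps from the matched parent in D, AR and pellet area over total fungal area. Admit S only where micrographs show it following recovery, since patchy healing needs confirming in this species.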